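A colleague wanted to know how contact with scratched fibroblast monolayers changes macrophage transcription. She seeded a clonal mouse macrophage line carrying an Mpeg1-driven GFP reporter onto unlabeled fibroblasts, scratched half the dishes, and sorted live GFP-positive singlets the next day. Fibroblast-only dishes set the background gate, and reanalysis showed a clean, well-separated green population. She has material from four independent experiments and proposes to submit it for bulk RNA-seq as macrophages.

Sorting on GFP and checking purity by reanalysis is the standard approach, and its weakness is that it confirms only the label. That matters when several cell types express the reporter. In whole mpeg1.1:GFP zebrafish larvae, even at five days, metaphocytes, dendritic-like cells, NK-like cells and neutrophils all transcribe *mpeg1.1*. They pass autofluorescence gates, so a macrophage profile from those animals requires separate evidence, such as a validated second reporter or single-cell sequencing.

Here, the only cells carrying the reporter come from a clonal macrophage line. The fibroblasts have no GFP gene, and there are no other immune lineages in the dish. Identity was settled when the cultures were assembled, so green fluorescence is a sound way to recover the macrophages. The remaining concerns are the ordinary ones of dead cells, doublets and background fluorescence, which her gates and control address.

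She should submit the samples as planned and compare scratched with unscratched cultures, including the independent experiment as a blocking factor. A second reporter is unnecessary, and the libraries can be described as coming from that macrophage line.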